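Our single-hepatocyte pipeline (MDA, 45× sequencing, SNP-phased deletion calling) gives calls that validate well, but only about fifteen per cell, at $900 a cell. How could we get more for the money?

Before spending anything, check whether your filter demands perfect linkage, which loses real deletions when misaligned reads look like reference. If so, allow one such read on the deletion haplotype and no deletion reads on the other. Check that germline deletion recovery improves, and refit each cell's support threshold to control the extra artifacts.

At the bench, I'd first try longer library inserts, because phasing discards most deletions for lack of a nearby SNP. Remake two libraries from leftover MDA product at 600 to 800 bp, with paired 250s if affordable, and compare validated calls per dollar. You can estimate the gain beforehand from your donors' SNP spacing.

Meanwhile, downsample existing BAMs to 30× and 20×. If calls fall more slowly than total cost per cell, sequence more cells less deeply. Screening amplifications at about 0.5× also saves you from paying for uneven ones.

If you aren't already sorting 2N nuclei, consider it, since linkage filtering misses deletions acquired after polyploidization, though your results would then describe only diploid nuclei. For comparing groups, fifteen calls per cell is workable, and I'd spend any savings on more donors.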